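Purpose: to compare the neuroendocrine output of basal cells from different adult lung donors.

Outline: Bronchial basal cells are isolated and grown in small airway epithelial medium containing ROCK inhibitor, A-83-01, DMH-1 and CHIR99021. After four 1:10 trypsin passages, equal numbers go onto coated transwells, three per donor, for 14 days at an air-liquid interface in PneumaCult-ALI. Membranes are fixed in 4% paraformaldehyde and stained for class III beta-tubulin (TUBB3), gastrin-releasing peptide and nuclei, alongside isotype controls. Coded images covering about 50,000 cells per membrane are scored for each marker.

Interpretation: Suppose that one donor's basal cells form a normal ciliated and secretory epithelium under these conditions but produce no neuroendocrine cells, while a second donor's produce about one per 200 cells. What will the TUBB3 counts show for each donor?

TUBB3 is a tubulin abundant in neurons and also expressed by airway neuroendocrine cells. Basal, secretory and ciliated cells normally have little of it, and motile cilia are rich in class IV beta-tubulin instead. In a differentiated airway culture, the antibody therefore picks out scattered, brightly stained cells, often with slender processes, against a largely negative sheet.

Because neurons also stain, could any carried over from the donor be counted? They would have to survive isolation, four rounds of trypsin and weeks in epithelial media, and still be numerous at the end. Airway neurons have their cell bodies in ganglia outside the epithelium, so an epithelial preparation contains mostly severed, anucleate fibres that soon degenerate. Mature neurons also do not divide, and four 1:10 passages dilute them about 10,000-fold. Even if they made up an implausibly high 1% of the starting cells and all survived, they would end up at roughly one per million, or 0.05 cells in the area scored. Carryover cannot affect this comparison.

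The first donor's membranes will therefore show essentially no TUBB3-positive cells, despite their normal ciliated and secretory differentiation. The second donor's will show about 250 per 50,000 cells, or 0.5%, giving roughly 750 across the three membranes. Counting statistics alone give a standard deviation of about 16 cells per membrane, and patchy differentiation will probably widen that, but the two donors will remain clearly separated.

Gastrin-releasing peptide staining should also be absent from the first donor's cultures. In the second donor's, its count may be lower than the TUBB3 count, since not every neuroendocrine cell makes this peptide. The TUBB3 difference can be read as a real difference in the neuroendocrine output of the two donors' basal cells under these conditions.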